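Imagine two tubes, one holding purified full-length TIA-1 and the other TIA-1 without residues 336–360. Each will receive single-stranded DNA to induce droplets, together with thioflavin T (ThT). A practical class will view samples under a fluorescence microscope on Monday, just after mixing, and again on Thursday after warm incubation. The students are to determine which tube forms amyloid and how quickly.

Question 1. Will the two viewings identify the right tube?

No. Both proteins make droplets that stain with ThT, although the shortened one forms no detectable fibrils. The full-length sample does form amyloid, yet its droplets keep their shape and look no brighter. Judging by glow would pass both tubes, and judging by change would miss the one with fibrils.

Question 2. How should the class measure speed?

They should monitor each mixture's overall ThT fluorescence from Monday's mixing onward, alongside dye and DNA alone. When a curve climbs clearly beyond the controls and flattens, they should report its time to half-maximum across independent preparations, with separate values if there are two phases. Half the signal need not represent half the protein.

Question 3. What justifies the final verdict?

Negative-stain electron microscopy must show fibrils in the aged sample that the fresh one lacked. If this conflicts with the curve, another assay is needed. The class should name as amyloid-forming the tube with both a bulk rise and new fibrils, regardless of Thursday's view.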